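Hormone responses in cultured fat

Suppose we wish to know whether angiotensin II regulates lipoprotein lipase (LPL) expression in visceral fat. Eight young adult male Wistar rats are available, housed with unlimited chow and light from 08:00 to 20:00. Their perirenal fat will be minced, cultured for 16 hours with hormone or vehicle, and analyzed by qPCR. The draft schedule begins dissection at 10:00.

The most valuable change is to begin at 14:00. Fat carries its condition at collection into culture, and feeding alone does not ensure a response. Angiotensin II lowers LPL mRNA in tissue removed at mid-light or lights-off, but may do nothing in tissue removed at lights-on or mid-dark. The likely explanation is the daily rise and fall of its signaling relay, phospholipase C β4. A start two hours into the light is untested and risks a false negative.

1. Add six hours to lights-on and start euthanasia then, taking further animals shortly afterward.
2. Keep food available throughout, since an overnight fast can also erase the response.
3. Split each rat's tissue between vehicle and 1 µM angiotensin II.
4. Subtract reference-gene Ct from LPL Ct to obtain ΔCt, then vehicle ΔCt from treated ΔCt to obtain ΔΔCt. Fold change is 2^(−ΔΔCt).

This schedule rests on sparse evidence and may not suit females or other depots. Verify it by comparing ΔΔCt between pilot collections at 08:00 and 14:00.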